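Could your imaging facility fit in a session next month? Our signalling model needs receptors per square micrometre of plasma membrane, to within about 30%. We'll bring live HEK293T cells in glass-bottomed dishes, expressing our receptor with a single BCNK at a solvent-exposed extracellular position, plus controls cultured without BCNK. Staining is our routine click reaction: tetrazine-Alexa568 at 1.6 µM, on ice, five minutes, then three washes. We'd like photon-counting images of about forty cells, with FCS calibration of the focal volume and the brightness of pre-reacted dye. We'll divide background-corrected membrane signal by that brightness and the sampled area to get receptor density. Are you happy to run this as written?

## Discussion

Your calculation counts fluorescent dyes, so I need to work out how closely that tracks receptors. Dye sticking to cells would add signal, but the cultures without BCNK should estimate that. BCNK incorporated at native amber stops could add some too, though a cold, brief stain with an impermeant dye confines this to surface proteins, and I'd expect little beside an overexpressed receptor. Ice also limits internalisation during staining. Pre-reacted dye is the right brightness standard because it accounts for the loss of tetrazine quenching, and Alexa568 is reasonably insensitive to its surroundings.

What about receptors that are present but dark? At 1.6 µM for 300 seconds, 90% labelling needs a rate constant near 5,000 per molar per second. At 1,000 you would label about 38%. BCN reactions span that range and go well below it, depending on the tetrazine, and yours runs on ice at a protein surface. Solvent exposure doesn't guarantee completion. Some BCN may also lose reactivity during the hours it spends in cells, for example through thiol addition, and those receptors would stay dark however long you stained.

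Nothing in the plan would reveal either shortfall. The control only measures background, FCS only calibrates the dyes that are there, and forty cells would give a precise average with the same bias. A routine stain can look excellent while missing half the receptors. I can't say your efficiency is that poor, but an undercount beyond 30% is a substantial risk.

I'm happy to host the session, but not as written, because we need the labelled fraction first. Please run a dye concentration and time series to find a plateau. Then check that plateau against an independent surface count on the same construct, such as saturating binding of a calibrated fluorescent ligand or Fab. We can then correct for the measured efficiency. Without that, I'd treat the density as a lower bound.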